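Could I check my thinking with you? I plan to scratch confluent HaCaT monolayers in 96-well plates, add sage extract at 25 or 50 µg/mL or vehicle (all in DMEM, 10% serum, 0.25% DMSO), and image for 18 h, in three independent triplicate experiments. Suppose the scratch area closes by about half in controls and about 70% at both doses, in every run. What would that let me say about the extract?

If this experiment misled despite normal controls, the likeliest faulty step would be reading a smaller gap as faster migration. The images record covered area, to which crawling, spreading and division all contribute, and vehicle wells cannot separate these. HaCaT cells in 10% serum double roughly daily, so some will divide within 18 hours. However, going from 50% to 70% closure means about 40% more edge advance, and extra division alone would have to be substantial in a crowded monolayer already well supplied with growth factors. A contribution from proliferation is plausible, so the mechanism remains open, but the closure itself would still be real.

The solvent is another candidate, since DMSO can affect keratinocyte movement and growth. Here every well receives the same 0.25%, a level that these cells generally tolerate. Any solvent effect is therefore already in the control value. To create the difference, DMSO would have to slow closure markedly and the extract specifically reverse that slowing, which is unlikely.

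The result would support saying that sage extract at 25 and 50 µg/mL reproducibly increases HaCaT scratch closure over 18 hours in serum-containing medium, by about 20 percentage points over vehicle. The equal responses suggest a plateau but do not establish dose dependence. A specific claim about migration would need a repeat with division blocked, for example by mitomycin C pretreatment, and a claim about healing skin would need a tissue model.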